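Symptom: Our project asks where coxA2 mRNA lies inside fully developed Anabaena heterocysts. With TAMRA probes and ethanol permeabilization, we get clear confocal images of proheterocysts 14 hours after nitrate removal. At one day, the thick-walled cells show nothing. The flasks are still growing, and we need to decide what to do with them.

The usual response is to discard the flasks and settle for developing cells, which assumes that labeling only worsens with age. Yet heterocysts that are undetectable at one day can be detectable at two, probably because the envelope loosens as it ages.

Keep the cultures and harvest near 48 hours, with pilots at perhaps 32 and 40 hours. Fix with formaldehyde, then give the full 70% ethanol treatment: an hour at room temperature, 3–5 hours at 4°C, and a final hour at room temperature.

If bright cells appear, check their anatomy before dismissing them as a second round of proheterocysts. Weak pigment fluorescence together with a thick envelope identifies a mature cell. Score each stage separately against equivalent unprobed cells, and give the proportion positive at every harvest. Interpret the dark sample only after trying a ribosomal RNA probe and assaying extracted RNA.

Evidence for recovery is narrow, and the share of cells that recover is unknown. If few of yours label, limit your localization claim to that subset.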